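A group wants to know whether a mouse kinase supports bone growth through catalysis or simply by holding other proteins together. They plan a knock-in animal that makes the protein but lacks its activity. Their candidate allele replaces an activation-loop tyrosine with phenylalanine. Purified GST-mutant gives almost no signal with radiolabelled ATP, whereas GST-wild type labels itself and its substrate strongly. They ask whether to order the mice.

**1. Most people would first repeat the assay, perhaps with ATPγS, and order the mice if it agreed. Why is that insufficient?**

Both assays report on one construct. The same conservative mutant can be nearly inactive with GST and active with MBP, even when wild type tolerates either partner. GST dimerizes and might exaggerate a defect, whereas MBP might stabilize a fragile protein and conceal one. If the allele retains activity in mice, normal bones could be mistaken for proof that catalysis is unnecessary.

**2. What should be done before ordering?**

The priority is to change the tag, ahead of trying other substitutions.

1. Purify wild type, the candidate and a kinase-dead control in parallel as both GST and MBP fusions, making independent preparations.
2. Cleave a portion of each and remove the freed tag. This is a precaution, as folding and phosphorylation differences acquired during expression may persist.
3. Measure autophosphorylation and substrate phosphorylation side by side, using equimolar kinase within the linear range.
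4. Within each format, calculate (candidate rate − kinase-dead rate) / (wild-type rate − kinase-dead rate).
5. Compare the gaps between formats with the scatter between preparations.

**3. How does the outcome guide the mouse work?**

Values consistently near zero support a requirement in vitro and justify pursuing the allele. Consistently retained activity rules it out for this purpose. Disagreement means a construct-dependent effect, so hold the order and examine aggregation, stability and activation-loop phosphorylation. The evidence for such reversals is narrow and does not identify the more faithful tag.

Before breeding, express the candidate from its native promoter in null cells beside a wild-type rescue, and confirm similar protein levels. Interpret this together with the biochemistry, because failed rescue alone could reflect lost regulation rather than lost catalysis.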